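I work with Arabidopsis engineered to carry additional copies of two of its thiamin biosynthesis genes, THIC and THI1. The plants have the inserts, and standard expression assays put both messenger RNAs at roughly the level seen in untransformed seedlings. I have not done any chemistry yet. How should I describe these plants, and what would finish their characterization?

Such readings can arise when transgene output rises and native output falls, leaving the sum unchanged. This apparently happens to both riboswitch-controlled THIC and riboswitch-free THI1, even while free thiamin climbs beyond tenfold. For now, describe the plants as possibly expressing and possibly rich in thiamin.

Next, run qPCR specific to each transgene's transcript, including an untransformed negative control. Quantify free thiamin and each phosphorylated form separately by LC–MS/MS in matching tissue. Let those measurements decide. Because compensation remains an inference, check it through untranslated regions absent from your constructs.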